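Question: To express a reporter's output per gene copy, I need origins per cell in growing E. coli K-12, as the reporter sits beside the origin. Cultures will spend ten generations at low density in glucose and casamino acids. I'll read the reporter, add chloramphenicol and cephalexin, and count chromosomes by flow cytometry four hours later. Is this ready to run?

Best answer: Most people would ask whether growth is steady, but ten generations at low density takes care of that. Notice, though, that your two readings are four hours apart, and you trust a stopping treatment to connect them. Any reaction that survives such a treatment keeps adding product. The protein partners SpyCatcher and SpyTag can apparently go on bonding in storage even after boiling in detergent, so their coupling reads high.

Your product is new origins. Chloramphenicol halts translation promptly, yet cells near initiation can still fire, probably helped by continuing transcription. You would count gene copies that didn't exist when you read the reporter, and underestimate output per copy. The count can run about a quarter above that with rifampicin, even with perfect peaks.

Use rifampicin at 300 µg/ml together with cephalexin at 36 µg/ml for about four hours. Experience varies between labs, so split one culture and compare this with chloramphenicol at 200 µg/ml plus cephalexin. The ratio of the means estimates your excess. Treat any count from chloramphenicol alone as an upper bound.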